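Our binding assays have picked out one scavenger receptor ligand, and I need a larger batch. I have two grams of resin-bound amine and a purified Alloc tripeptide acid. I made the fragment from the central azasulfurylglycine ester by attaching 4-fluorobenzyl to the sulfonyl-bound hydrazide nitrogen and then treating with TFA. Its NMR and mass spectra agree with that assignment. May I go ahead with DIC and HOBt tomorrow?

Go ahead as planned. Temporary Fmoc protection is needed when that hydrazide nitrogen still has its hydrogen, because activation can then break the tripeptide and attach its first residue alone. Your fluorobenzyl group has replaced that hydrogen, and installing it in solution is the preferred route for a larger batch anyway.

Shake the resin with 1.25 equivalents apiece of fragment, DIC and HOBt in DMF at room temperature for 18 hours. Confirm the product with your customary test cleavage and LC-MS, cap with acetic anhydride, and carry on.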